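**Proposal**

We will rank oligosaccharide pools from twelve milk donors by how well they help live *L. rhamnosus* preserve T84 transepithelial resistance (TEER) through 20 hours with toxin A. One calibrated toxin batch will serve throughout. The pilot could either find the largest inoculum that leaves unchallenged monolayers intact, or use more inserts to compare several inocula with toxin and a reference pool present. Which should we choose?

**Review**

Drifting toxin potency would be the obvious threat to a ranking, but your single calibrated batch deals with that.

The first pilot sets a living dose under easier conditions than it will finally face. Tolerance at rest need not mean benefit under stress. A large starting population may also reach its ceiling unaided, leaving a growth-promoting partner little to contribute.

Here that pilot would probably approve 10⁷ cfu/mL or more. With bovine whey-derived oligosaccharides, joint protection vanishes above 10⁷, perhaps partly for that reason, and your pools may behave similarly. Good and poor donor pools would then look equally useless.

Take the second route. Use 10⁵ cfu/mL as a first guess, and bracket it in tenfold steps from 10³ to 10⁸, each with and without the reference pool. Add the treatments two hours before toxin, and include the pool alone. Carry forward the dose at which the pair most outperforms its two separate effects added together, once a repeat confirms it. Neither toxin-free TEER nor pH should be an acceptance criterion: excess bacteria can look harmless without challenge, and protective wells can fall to about pH 5.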